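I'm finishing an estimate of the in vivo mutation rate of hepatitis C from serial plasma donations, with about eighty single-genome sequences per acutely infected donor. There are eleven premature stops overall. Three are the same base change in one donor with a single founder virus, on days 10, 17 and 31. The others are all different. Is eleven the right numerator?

It is probably nine. Stop-bearing genomes can persist, and among eighty sequences, three matching polymerase errors are far less plausible than one propagated mutation.

Before merging them, screen for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. Edited sites can mutate repeatedly, so they need separate analysis and evidence of common descent before any merging.

If that screen is clear, count the trio once. Calculate μ = 3 × 9/T, where T totals the possible stop-creating substitutions in all sequenced genomes, and show the result with eleven as a sensitivity analysis.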